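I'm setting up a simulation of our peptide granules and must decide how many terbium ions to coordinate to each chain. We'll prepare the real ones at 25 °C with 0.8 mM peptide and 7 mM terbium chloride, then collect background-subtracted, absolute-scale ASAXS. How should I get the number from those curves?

Those curves give an inventory, of which you want one entry. Assigning a composite reading to a single source makes that source too large. A fluorescent lipid probe on yeast vesicles illustrates the pattern: some signal, of unknown origin, persists without the lipid and gets mistaken for it.

Your extra entry is probably unbound terbium chloride enriched in the granules, which background subtraction misses. Count it, and you'll simulate absurdly overloaded chains.

Avoid a homogeneous sphere, which puts every ion on the peptide and can multiply the answer by about ten. Fit the nonresonant, cross and resonant terms simultaneously to spheres of peptide–terbium complex, separate salt and water. Take your number from the complex alone. Several divisions may fit equally well, so verify it by measuring metal and peptide in washed pellets.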